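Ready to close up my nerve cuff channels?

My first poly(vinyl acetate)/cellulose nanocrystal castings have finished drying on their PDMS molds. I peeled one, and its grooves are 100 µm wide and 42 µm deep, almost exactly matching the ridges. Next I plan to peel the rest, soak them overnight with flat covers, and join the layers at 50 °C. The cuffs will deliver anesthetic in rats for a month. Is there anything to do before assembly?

Leave the rest on their molds. Grooves that are only cast look excellent but lose about half to three quarters of their depth during soaking and bonding. Press each dry film on its mold between PTFE sheets at 90 °C for an hour, then cool and peel. Press the covers too. Find the lowest pressure that preserves the channels, judging by bonded cross-sections. For implantation, recast at about 50 µm wide, because even pressed 100 µm channels can collapse. Evidence for that width is limited, so monitor delivery throughout the month.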